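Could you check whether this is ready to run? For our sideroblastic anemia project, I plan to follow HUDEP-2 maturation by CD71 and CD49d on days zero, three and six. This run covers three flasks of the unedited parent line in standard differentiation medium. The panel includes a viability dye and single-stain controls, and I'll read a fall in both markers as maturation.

Most people would ask about dying cells binding antibody nonspecifically, but your viability dye lets you exclude those.

A subtler question is whether one fault could mislead both readouts. In flies, two genetic drivers can give the same false answer because both carry one interfering enhancer fragment. Likewise, in heme-deficient, iron-loaded erythroblasts, your two markers can sink together even though maturation is lagging.

That error needs a disturbance that separates the markers from stage, and your flasks have none. Whatever the wider project concerns, these are unedited cells in ordinary medium, with heme synthesis intact. In such cells, declining CD71 and CD49d is an established sign of terminal differentiation. Run it as written, and interpret the decline as you propose.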